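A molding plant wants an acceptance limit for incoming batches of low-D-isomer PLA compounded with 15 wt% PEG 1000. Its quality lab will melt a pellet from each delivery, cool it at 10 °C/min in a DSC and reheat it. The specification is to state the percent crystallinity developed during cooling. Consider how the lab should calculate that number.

Question 1. Would a cooling peak below 100 °C and a pre-melting exotherm establish α′?

No. This compound gives both but cools to α. Cooling and reheating need separate assignments.

Question 2. What would assuming α′ cost?

Its smaller enthalpy would multiply the reported crystallinity by about 1.3.

Question 3. What should the lab do?

It should X-ray a specimen removed before reheating, comparing the (110)/(200) and (203) positions with neat PLA crystallized at 85 °C (α′) and 140 °C (α). With α confirmed, it should write the α enthalpy, 45.7 + 0.74T − 0.0011T² J/g of PLA at integration endpoint T (°C), into the specification.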